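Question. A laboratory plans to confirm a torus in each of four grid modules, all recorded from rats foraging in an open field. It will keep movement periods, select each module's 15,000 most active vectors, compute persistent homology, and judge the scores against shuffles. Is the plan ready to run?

Model answer. Contamination by rest is the obvious worry, but only movement periods are kept.

Several datasets do share one rule, which misleads if they need different conditions to perform well. One calcium buffer, for example, exaggerates how poorly a modified polysaccharide binds a protein compared with the native form. Likewise, high-activity selection favours recorded grid cells over plain Poisson simulations, which show their torus in random samples.

Here, however, every module is a rat open-field recording, exactly the material in which high-activity selection reveals the torus. No model is being ranked against them.

The plan can run unchanged. Process the selected vectors identically, and require both the loop and cavity scores to exceed the shuffles, with the long bars coexisting.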